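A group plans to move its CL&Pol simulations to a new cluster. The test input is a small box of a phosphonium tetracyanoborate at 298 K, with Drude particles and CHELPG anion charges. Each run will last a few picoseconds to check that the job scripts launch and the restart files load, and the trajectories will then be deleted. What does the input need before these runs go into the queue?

Work forward from how the output arises. Charges help set the forces, forces move the ions, and those motions yield structure and diffusion. In this polarizable liquid at 298 K, CHELPG anions tend to aggregate and diffusion comes out severalfold too slow. Physical predictions therefore call for atomic dipole moment corrected Hirshfeld (ADCH) anion charges, with Lennard-Jones well depths scaled only between cations and anions.

Here, however, the trajectories are discarded. Launching a job and reloading its state work the same way with either charge set. It follows that the existing CHELPG input is adequate, so submit it unchanged.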